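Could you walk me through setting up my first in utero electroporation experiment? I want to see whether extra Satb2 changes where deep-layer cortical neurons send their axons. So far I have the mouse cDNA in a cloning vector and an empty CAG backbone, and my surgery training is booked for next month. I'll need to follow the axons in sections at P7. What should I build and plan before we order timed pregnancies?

Build CAG-Satb2 and plan to electroporate at E12.5 to E13.5, when deep-layer neurons are born.

1. Subclone Satb2 with a Kozak sequence, sequence the plasmid, and confirm expression by immunostaining transfected cells.
2. Get CAG-driven membrane GFP for bright axons. Prepare everything endotoxin-free, using about 1 µg/µl Satb2 or empty backbone plus 0.5 µg/µl reporter.
3. Confirm animal approval, then practice with GFP at the easier E13.5, starting with five 50 ms pulses around 30 to 35 V.
4. Budget three or four litters per condition plus spares, and confirm the supplier's plug-date convention.
5. At P7, perfuse and stain for GFP, Satb2 and Ctip2. Compare callosum, internal capsule, thalamus and peduncle, normalizing to labeled neurons in matched areas. Check laminar position, since labeled upper-layer neurons also project callosally.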